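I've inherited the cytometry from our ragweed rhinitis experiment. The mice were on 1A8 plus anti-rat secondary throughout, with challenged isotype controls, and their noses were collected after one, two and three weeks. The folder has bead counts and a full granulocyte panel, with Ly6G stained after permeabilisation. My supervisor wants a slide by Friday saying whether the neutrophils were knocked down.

Nasal neutrophils come in Siglec-F+ and Siglec-F− forms, and weeks of this regimen may remove the first more reliably. If I add them together, losing nearly all of one could look like mediocre knockdown, and I wouldn't know whose role we had tested. So I'll split the gate and plot two curves with confidence intervals, each weekly point being 100 × (1 − mean treated count / that week's mean control count). I shouldn't presume the pattern, given the patchy, mixed evidence. My curves will show whether it holds with ragweed.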